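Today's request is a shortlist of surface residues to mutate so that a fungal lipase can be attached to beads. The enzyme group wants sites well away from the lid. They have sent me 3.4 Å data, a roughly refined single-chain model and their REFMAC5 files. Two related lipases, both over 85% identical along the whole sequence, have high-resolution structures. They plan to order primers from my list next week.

The natural first move would be one heavily restrained job with riding hydrogens, a low fixed weight and every restraint switched on. But my shortlist depends on where the loops lie, and that recipe probably won't give the best model.

Hydrogens add no parameters, yet at 3.4 Å I should expect them to cost about half a percentage point of R free in REFMAC5. I'll set MAKE HYDROGEN NO. I'll also let the program choose the weight, which usually beats fixing it.

Next I'll run 40 cycles under ProSMART homologue restraints, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Only afterwards will I swap those for jelly-body restraints at sigma 0.01 for 20 cycles, so the lid can relax towards our density. I'll try each relative separately and both together, judging R free alongside MolProbity percentile.

Hydrogens might still ease clashes, and our version may behave differently, so I'll compare matched runs if contacts look bad. I'll pick residues once the Ramachandran plot and difference maps look sound.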